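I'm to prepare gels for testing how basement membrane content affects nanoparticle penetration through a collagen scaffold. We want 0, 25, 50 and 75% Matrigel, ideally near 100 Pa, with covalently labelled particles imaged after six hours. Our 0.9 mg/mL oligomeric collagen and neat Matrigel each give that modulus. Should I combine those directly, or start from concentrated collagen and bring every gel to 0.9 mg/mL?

Dye leaching out and running ahead of the particles would be the standard worry, but our label is covalently attached. I'm more struck that, in the first option, adding one structure takes away another. Networks tolerate that badly: as strands become scarce, so do the connections between them, and stiffness falls away faster than the amount of material. Starting with equal moduli offers no protection.

Direct mixing would take my collagen down to 0.68, 0.45 and finally 0.23 mg/mL. Particles in the last two gels would cross a softer scaffold with fewer, shorter fibrils. I'd attribute any change in penetration to added basement membrane, when I had also removed much of the collagen network.

So for direct mixtures I should expect the modulus to hold at 25% Matrigel, then slip under both pure values at 50–75%. Probably dilution and lost connectivity beat whatever reinforcement Matrigel offers, though the evidence is sparse and doesn't separate the two.

I'll take the second route. Collagen at 3.6 mg/mL after neutralisation will fill a quarter of each gel, with one lot of Matrigel and buffer supplying the rest. That removes collagen dilution, but Matrigel might still disturb the fibrils or now stiffen the gel. Before adding particles, I'll check branching by confocal reflection and measure triplicates at 1 Hz and 1% strain, after 30 minutes at 37 °C.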